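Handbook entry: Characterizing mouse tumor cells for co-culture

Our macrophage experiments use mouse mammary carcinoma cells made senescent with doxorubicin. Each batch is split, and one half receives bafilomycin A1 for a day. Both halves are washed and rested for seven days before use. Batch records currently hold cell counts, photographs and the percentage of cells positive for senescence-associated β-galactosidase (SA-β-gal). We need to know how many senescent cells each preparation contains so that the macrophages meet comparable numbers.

1. **Keep SA-β-gal out of the batch criteria, including combined scores.** Bafilomycin can nearly eliminate staining a week after removal in cells that otherwise look senescent, probably through lasting lysosomal disruption. Requiring it could make you discard a good batch. Bright LysoTracker staining is no reassurance, because it can return while SA-β-gal stays absent.

2. **Sample and count both halves and untreated cells** before the inhibitor, at washout and on day seven, so that you can trace changes.

3. **Measure DNA content.** Fix harvested adherent cells in 70% ethanol, stain with propidium iodide and RNase, and collect at least 10,000 events on a logarithmic scale. Remove doublets but retain giant cells, which are among those you want.

4. **Align histograms on the untreated G1 peak.** Use identical 2C, 4C, 8C and 16C gates to keep samples comparable.

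5. **Record two values.** Polyploid fraction equals cells above 4C divided by intact single cells. Polyploid yield equals that fraction times the dish count. Bafilomycin slows diploid regrowth, so the fraction can rise without extra yield.

6. **Confirm arrest in parallel wells.** Label with EdU for 24 hours, then score EdU-negative cells exceeding the untreated 95th percentile for both area and p21. Rely on this score if polyploidy is scarce, since ploidy overlooks arrest at 2C or 4C. Avoid substituting side scatter, because the inhibitor can increase granularity.

7. **Measure secretion per cell and cell death.** Use VEGF and, because mice lack IL-8, a chemokine such as CXCL1. Inflammatory signals can also accompany death.

8. **Log SA-β-gal separately as a check.** Expect broad agreement with imaging in the doxorubicin-only half. An isolated fall after bafilomycin suggests interference. Support comes mostly from one colon cancer line at one dose, so both ploidy and imaging need validation in our cells.

9. **Keep a dish to watch for regrowth,** because some polyploid cells produce progeny.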